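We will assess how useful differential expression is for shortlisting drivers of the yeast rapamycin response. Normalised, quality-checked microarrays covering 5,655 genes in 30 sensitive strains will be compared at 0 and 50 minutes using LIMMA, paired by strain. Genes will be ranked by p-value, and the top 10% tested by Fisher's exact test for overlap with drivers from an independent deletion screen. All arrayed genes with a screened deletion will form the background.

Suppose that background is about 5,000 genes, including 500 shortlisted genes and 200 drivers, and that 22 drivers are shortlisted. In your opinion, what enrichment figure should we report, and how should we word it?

The shortlist covers 10% of the background, so chance alone would place 20 of the 200 drivers on it. The observed 22 gives a ratio of 1.1. The corresponding table contains 22 shortlisted drivers, 478 shortlisted non-drivers, 178 other drivers and 4,322 other non-drivers, giving an odds ratio of 1.12.

One concern is that the rapamycin solvent, culture handling and 50 minutes of further growth also alter expression, and a time-zero comparison includes all of these. To conceal strong enrichment, they would have to displace much of the shortlist. Dilute solvent and less than one doubling should have small effects beside the broad response to TOR inhibition, so this is unlikely.

The deletion cassette can also disturb neighbouring genes, mislabelling some drivers. This would dilute a real association, but a minority of wrong labels could not reduce severalfold enrichment to 1.1. Restricting the background to genes both arrayed and screened properly excludes those that could never have been called drivers.

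The figure to report is therefore 1.1-fold enrichment, not significant. Suitable wording is: “The top 10% of genes by differential expression contained 22 of 200 drivers, against 20 expected by chance (1.1-fold; odds ratio 1.12, approximate 95% confidence interval 0.7 to 1.8; two-sided Fisher's exact p about 0.6). Drivers made up 4.4% of the shortlist and 4.0% of the background. Differential expression at 50 minutes thus showed no detectable advantage over random selection for shortlisting deletion-defined drivers, although modest enrichment cannot be excluded.”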